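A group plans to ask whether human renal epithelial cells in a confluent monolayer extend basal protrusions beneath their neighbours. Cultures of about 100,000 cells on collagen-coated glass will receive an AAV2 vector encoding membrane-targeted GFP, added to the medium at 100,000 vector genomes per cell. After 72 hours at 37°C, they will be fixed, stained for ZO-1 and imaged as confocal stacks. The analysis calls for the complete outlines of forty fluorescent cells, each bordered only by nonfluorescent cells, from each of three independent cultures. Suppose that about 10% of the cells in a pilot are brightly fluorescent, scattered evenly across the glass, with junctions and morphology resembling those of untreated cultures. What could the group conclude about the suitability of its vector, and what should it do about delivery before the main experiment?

Ten percent sounds like poor transduction, but we should ask what the measurement needs. To see a protrusion beneath a neighbour, we need a bright cell against dark surroundings, so sparse labelling helps.

Would we have enough isolated cells? With roughly six neighbours each and random labelling, the chance that all six are dark is 0.9 to the sixth power, or about 0.53. That gives 100,000 × 0.1 × 0.53, or about 5,300 candidates per culture, when we need forty. At 50% labelling, we would have only 100,000 × 0.5 × 0.5 to the sixth power, or about 780, so more efficient delivery could work against us.

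Could the labelled cells mislead us? Vector added to the medium meets the apical surface, and AAV2 often enters polarised epithelia poorly from that side, so it might favour damaged or poorly polarised cells. However, the even scatter and normal junctions and morphology argue against both local damage and appreciable toxicity. Division after transduction could give labelled pairs, but our isolation rule excludes them. Some apparently dark neighbours may express a little GFP, but a faint signal would hardly obscure a bright outline continuous with its own cell body.

Then there is whether the label reaches what we want to see. Membrane-targeted GFP should enter thin basal processes, and formaldehyde fixation generally preserves it well enough for confocal imaging. ZO-1 gives us the apical boundary against which to compare each basal outline.

We can therefore conclude that the vector suits this experiment, and keep the dose, route and 72-hour interval as they are. We can be quite confident of finding forty usable cells in each of the three cultures, although whether they extend basal protrusions remains for the main experiment to show.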